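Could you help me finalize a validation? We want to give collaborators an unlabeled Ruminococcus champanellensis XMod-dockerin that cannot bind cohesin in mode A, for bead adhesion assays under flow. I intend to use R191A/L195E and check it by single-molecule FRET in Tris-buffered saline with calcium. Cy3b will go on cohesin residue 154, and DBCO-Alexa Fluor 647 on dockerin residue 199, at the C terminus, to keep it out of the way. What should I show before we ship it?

The customary evidence is two peaks for wild type and one for the mutant, but your construct passes that test without being a knockout. Its mode A peak vanishes in FRET, while about two in three complexes still adopt mode A in dye-free pulling. The acceptor label selects against that orientation even at the C terminus. Labeled wild type keeps both peaks, though with much less mode A than dye-free pulling shows, so it offers false reassurance.

What matters most is measuring the mutant itself, with and without label, by a single technique that needs no dye.

1. Make dockerin and cohesin constructs for atomic force microscopy, each with a ddFLN4 marker domain and a site-specific tether.
2. Prepare unlabeled mutant, mutant labeled just as for FRET, and unlabeled wild type.
3. Use your collaborators' flow buffer throughout. Choose one contact time, as close as you can get to the time their beads will have to bind.
4. Pull every sample at 400 nm/s.
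5. Accept only curves in which the marker on each partner unfolds.
6. Add the high-force ruptures to the low-force ruptures preceded by XMod unfolding, and divide by all accepted curves. This is the mode A fraction. Counting only high forces would underestimate it.
7. Confirm that wild type shows mode A. Then examine the unlabeled mutant for surviving mode A, and compare it with the labeled mutant to measure what the label does.

That difference needn't account for the entire gap between FRET and pulling, because a contact of 200 ms or so may sample a different mixture from the one in solution.

Expect mode A to survive, only modestly below wild type at short contacts. If it does, tell your collaborators that this mutant binds both ways, and redesign it until an unlabeled version lacks mode A in this assay.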